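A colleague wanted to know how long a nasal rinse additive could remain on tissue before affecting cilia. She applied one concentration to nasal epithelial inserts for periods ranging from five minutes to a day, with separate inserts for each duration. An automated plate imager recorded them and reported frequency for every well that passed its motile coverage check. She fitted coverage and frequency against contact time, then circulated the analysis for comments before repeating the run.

The analysis needs independent evidence that the tissue survived the longer exposures. The imager derives coverage and frequency from one signal, so its quality check can fail along with the number it is meant to protect. Both can persist or climb again in mostly dead epithelium, perhaps because loose material moves. A lethal contact time could then appear gentler than a shorter one.

On the repeat, she should save basolateral medium for lactate dehydrogenase (LDH) before imaging. Afterwards she should wash those same inserts, read their electrical resistance, assay them with resazurin and fix a representative set. Percent viability is 100 × (sample − blank)/(vehicle − blank), using vehicle wells matched for donor, run and duration.

The decisive change is to withhold destroyed inserts from both fits, even if the imager passes them. An insert counts as destroyed when low viability coincides with high LDH, a collapsed barrier or histological cell loss. No threshold is validated, and the supporting evidence is narrow, so she should try 50%, compare it with pilot sections and lock it. Neither LDH nor resistance justifies exclusion alone. Tissue can drop below 200 Ω·cm² and recover, and mild stress can inflate resazurin readings. Destroyed inserts should appear under their own symbol and be listed as cytotoxic by duration.

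Living inserts with little coverage belong in the coverage fit, since they show real impairment. Their frequency counts only if coverage clears background noise and beating is visible. Otherwise it is not quantifiable. Should too few durations remain, she can state the longest without an effect and the shortest with one.

Finally, she should graph each readout against viability, view any clips showing a late resurgence, and repeat the fits at 30% and 70% thresholds and with every well included. She should also compare the onset of ciliary change with the onset of LDH and resistance changes, because steady frequency does not rule out injury.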